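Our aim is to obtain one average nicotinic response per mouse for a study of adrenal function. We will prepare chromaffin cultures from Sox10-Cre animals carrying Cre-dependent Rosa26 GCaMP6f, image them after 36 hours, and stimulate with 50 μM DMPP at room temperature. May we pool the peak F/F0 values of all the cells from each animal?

Start with the light that a cell emits. Once cell-free background is removed, the baseline consists of indicator fluorescence G and cellular autofluorescence A. If stimulation multiplies G by k, then

peak F/F0 = (kG + A)/(G + A) = 1 + (k − 1) × G/(G + A).

When G dominates, the last factor approaches one and the ratio approaches k, regardless of expression. When G is small, the ratio shrinks. That is one possible explanation for a problem in TH-Cre chromaffin cultures, where labeling is patchy and barely fluorescent cells give DMPP ratios seven- to eightfold below their bright neighbors. Pooling those cells makes the mean depend on how many dim ones are included.

These animals carry Sox10-Cre, however. With this reporter, it labels essentially all chromaffin cells and gives consistently large responses, roughly fifteen times baseline. That holds whatever causes the TH-Cre problem. The driver also targets glia, but they are undetected in cultures this young.

Calculate peak F/F0 for each cell in the usual way, and average those values for each mouse.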